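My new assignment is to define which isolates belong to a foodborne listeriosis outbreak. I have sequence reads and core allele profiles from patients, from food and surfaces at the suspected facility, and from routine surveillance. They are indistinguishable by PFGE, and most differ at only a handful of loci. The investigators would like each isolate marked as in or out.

Most people would draw a UPGMA dendrogram and cut it at seven alleles, and that was my first thought too. But one lineage can be present at several unconnected producers, while isolates within one facility accumulate changes unevenly. An unrelated isolate may therefore be nearer to some true members than those are to the rest. The cutoff can't distinguish it, and UPGMA's equal-rate assumption may pull it into the cluster.

The useful signal is the small set of variants that consistently divides the outbreak from its neighbors. To preserve it, I'll use assembly-based calls, alone or combined with assembly-free ones, skipping missing loci pair by pair. I'll apply neighbor joining, which permits unequal rates, and root on a related outgroup. My provisional "in" will mean inside the clade of source isolates and epidemiologically linked cases, with distances reported alongside.

I don't know how often that tree fails, so known unrelated isolates will serve as a check. Even convincing matches will get whole-genome MLST or SNP confirmation, and I'll weigh exposure and traceback before finalizing anything.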